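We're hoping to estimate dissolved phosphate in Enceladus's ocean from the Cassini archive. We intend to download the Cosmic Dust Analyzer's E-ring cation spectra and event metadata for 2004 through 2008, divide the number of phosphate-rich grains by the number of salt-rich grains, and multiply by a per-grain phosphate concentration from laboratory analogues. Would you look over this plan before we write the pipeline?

Have the pipeline produce two concentrations. Most salt-rich spectra are ion-triggered, but the recognized phosphate-rich ones are concentrated among impact-triggered events. Your planned fraction will be little more than a third of the impact-only fraction, and your multiplication carries that gap straight into the ocean value.

Flag phosphate by 125, 165 and 187 u (±1 u), accompanied by 63 u and, where available, 23 u. Calibrate Na⁺-triggered spectra without the 23 u line, which they lack. Then sort the counts by trigger mode.

Keep your whole-class fraction, and add p, the phosphate-rich fraction of the N impact-triggered salt-rich spectra, with standard error √[p(1−p)/N]. Multiply each fraction by your analogue concentration.

The cause of the gap is unsettled: missed identifications in Na⁺-triggered spectra would make the lower value too low, while readier impact triggering by phosphate grains would make the upper one too high. Quote the two concentrations as a range, and make the claims about the ocean that are true at both ends.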